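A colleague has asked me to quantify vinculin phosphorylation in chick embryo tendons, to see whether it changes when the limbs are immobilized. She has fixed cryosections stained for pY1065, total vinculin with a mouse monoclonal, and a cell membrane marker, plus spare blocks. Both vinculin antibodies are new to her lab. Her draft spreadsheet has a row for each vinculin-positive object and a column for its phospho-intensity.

Every row depends on that monoclonal recognizing phosphorylated vinculin, and we haven't checked that it does. In developing mouse heart, common total monoclonals miss cytoplasmic pY822 puncta, and something similar has been reported for pY1065. I can't assume chick tendon behaves likewise, but her objects might exclude real signal. I'll outline cells from the membrane marker and measure background-subtracted pY1065 throughout them. Lacking a site mutant, I'll test unmatched staining with phosphatase and a second phospho-antibody. If the first erases it and the second reproduces it, I'll provisionally accept it and abandon the vinculin-based rows.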